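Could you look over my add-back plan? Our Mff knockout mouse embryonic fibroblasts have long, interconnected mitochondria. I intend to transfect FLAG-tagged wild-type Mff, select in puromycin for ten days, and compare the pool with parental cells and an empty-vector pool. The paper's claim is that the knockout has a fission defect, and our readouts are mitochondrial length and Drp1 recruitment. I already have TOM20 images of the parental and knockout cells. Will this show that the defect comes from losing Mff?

Yes, a stable wild-type pool suits this question. Such pools can mislead when the aim is to restore MAVS-dependent interferon induction, because stably expressed Mff can become heavily phosphorylated at its AMPK site and then support signaling poorly. You are measuring fission, which phosphorylated Mff promotes, so go ahead as planned.

Select the Mff and empty-vector pools side by side, with an untransfected dish to confirm that the puromycin kills. Blot with an Mff antibody to compare expression with the parental level, since a large excess can fragment mitochondria beyond normal. Stain for FLAG to confirm mitochondrial localization and see what fraction of cells express the construct.

Next, plate all three lines at equal density in the same medium, fix them together, and stain for TOM20 and Drp1. Score mitochondrial length and Drp1 puncta per unit length on coded images from at least three independent platings. If the Mff pool returns toward parental values while the vector pool stays elongated, you can attribute the fission defect to the loss of Mff.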